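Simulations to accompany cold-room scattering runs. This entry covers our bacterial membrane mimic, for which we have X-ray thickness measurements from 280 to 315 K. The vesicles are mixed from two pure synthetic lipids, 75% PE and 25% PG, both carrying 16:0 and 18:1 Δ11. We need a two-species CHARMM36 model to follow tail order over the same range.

1. Build exactly those two lipids at 75:25, keeping Δ11 and 50% saturation, because they make up the entire sample.
2. Apply no compensation. Excess order can arise when a natural extract is trimmed to its dominant chains. Restoring its saturated fraction and substituting the more central Δ9 kink can then help, though reports are mixed and you should check against a full-composition run. Here, nothing was trimmed.
3. Replicate the coldest runs and compare thickness with the scattering data, since any ordering may be real.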